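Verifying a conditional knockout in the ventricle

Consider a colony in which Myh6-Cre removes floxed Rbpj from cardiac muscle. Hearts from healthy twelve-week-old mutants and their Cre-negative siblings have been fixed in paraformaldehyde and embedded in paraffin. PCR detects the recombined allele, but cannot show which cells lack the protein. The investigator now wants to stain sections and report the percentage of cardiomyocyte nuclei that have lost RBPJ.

A quick count of unstained nuclei can report nearly complete deletion even in a normal mouse. This happens with clone T6709, whose tissue signal reflects Notch activation. Healthy adult myocardium contains RBPJ but has little Notch activity, so both genotypes look empty. Amplification is not a dependable remedy.

Select an antibody to total RBPJ, such as Cell Signaling's rabbit monoclonal D10A4. Heat the dewaxed sections at pH 9, block with 5% BSA, and incubate overnight at 4°C, beginning at 1:300. Include mouse anti-α-actinin to identify muscle. Apply secondaries for one hour at room temperature, and use wheat germ agglutinin and DAPI to assign nuclei to cells.

Control myocyte nuclei should stain clearly, as should non-myocytes in the mutant. Once both conditions are met, score myocyte nuclei and calculate:

Protein loss = 1 − (mutant positive fraction ÷ control positive fraction).

The distinction between the clones rests mainly on qualitative chromogenic staining, and not every laboratory finds it. Test it on neighboring control sections, and pilot fluorescence before processing the whole series.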